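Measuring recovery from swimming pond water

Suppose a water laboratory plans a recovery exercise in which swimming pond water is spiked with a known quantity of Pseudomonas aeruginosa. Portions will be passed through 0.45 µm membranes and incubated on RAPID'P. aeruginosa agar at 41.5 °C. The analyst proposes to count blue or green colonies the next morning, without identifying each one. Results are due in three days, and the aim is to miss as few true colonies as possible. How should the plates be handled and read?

The sample is spiked swimming pond water, and in that material about half of the true P. aeruginosa colonies on this agar are brown. A blue or green rule would discard them and make recovery look much worse than it is. Widening the colour range is the most valuable change to the plan.

The sample type also decides how best to spend a second day. In treated wastewater effluent, roughly a quarter of presumptive colonies fail when restreaked directly on the same agar, and almost all the failures are other organisms. Longer incubation is no better than that screen in effluent. In spiked pond water, fewer colonies fail, although restreaking still removes most false positives. Leaving the pond water membranes to incubate for a second day instead raises detection from about 85% to about 95%, with similarly few false positives. That suits this laboratory's aim.

1. Filter measured portions through the 0.45 µm membranes, choosing volumes that should give well-separated colonies.
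2. Incubate on RAPID'P. aeruginosa agar at 41.5 ± 1 °C.
3. At 21 ± 3 hours, count all blue, green, brown and brown-tinged colonies and record their positions. This early reading is needed because colonies can merge later.
4. Return the plates to the incubator until they have had 44 ± 4 hours in total.
5. Count the same colours again, using the first record to resolve colonies that have run together. Count each colony once.
6. Calculate the concentration per 100 mL as the count × 100 ÷ millilitres filtered. For percentage recovery, subtract any background found in an unspiked portion, divide by the concentration added and multiply by 100.

These detection figures belong to spiked water, and a naturally contaminated pond would need its own check, with colonies identified to species. For the present exercise, include brown, read the membranes twice and report after the 44-hour reading.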